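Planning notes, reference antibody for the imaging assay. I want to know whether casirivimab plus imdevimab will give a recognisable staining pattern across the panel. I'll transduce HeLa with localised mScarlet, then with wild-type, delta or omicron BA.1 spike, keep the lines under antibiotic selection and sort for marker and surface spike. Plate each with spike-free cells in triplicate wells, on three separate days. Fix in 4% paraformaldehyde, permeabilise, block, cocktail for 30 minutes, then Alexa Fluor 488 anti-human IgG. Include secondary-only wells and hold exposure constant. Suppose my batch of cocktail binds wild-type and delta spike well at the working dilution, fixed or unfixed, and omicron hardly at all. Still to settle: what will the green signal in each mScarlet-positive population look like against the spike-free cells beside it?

Green signal needs both spike in the cell and an antibody that recognises it. Could a dark omicron population simply have no spike? The line would have to have lost expression in most of its cells while staying red. But each line is sorted for surface spike as well as mScarlet, so non-expressers are removed at the outset, and continued selection limits drift. A few cells may silence the construct, which would give a dim tail without darkening the whole population. Missing antigen is therefore not a realistic explanation, and weak binding by this batch already predicts the result.

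Fixation does not spoil binding to wild-type or delta. Permeabilisation gives access to spike in the secretory pathway, so I expect staining at the cell surface and in the ER and perinuclear Golgi, wherever the mScarlet marker happens to sit. Neighbouring spike-free cells share the same antibody, washes and exposure, which makes them the right baseline. Secondary-only wells should be dark throughout.

Brightness will vary between cells with expression level, and somewhat between days, but the pattern should repeat across all three platings. Wild-type and delta cells will be clearly green against their dark spike-free neighbours. Omicron BA.1 cells will show their red marker but little or no green above the cells beside them. The cocktail will give a recognisable reference pattern of wild-type positive, delta positive and omicron essentially negative.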